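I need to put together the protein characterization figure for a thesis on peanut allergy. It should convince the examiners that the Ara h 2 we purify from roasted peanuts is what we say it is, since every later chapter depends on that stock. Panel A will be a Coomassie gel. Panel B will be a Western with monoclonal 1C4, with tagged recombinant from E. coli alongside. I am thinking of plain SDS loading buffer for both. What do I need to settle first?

A Western band forms only where the antibody can bind the protein as I have prepared it, so panel B will reflect my loading buffer as well as my stock. Without reductant, 1C4 detects recombinant Ara h 2 but gives no signal with the natural protein purified from roasted peanuts. I would have a stained band in A and a blank in B, next to a perfectly good control. An examiner could reasonably conclude that we had purified the wrong protein.

So the natural sample needs dithiothreitol (DTT) before it goes on the gel. Heating in SDS alone won't do it. I'll make a 4× buffer of 200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol and bromophenol blue, dilute it to 1× with sample, and heat at 95 °C for 10 minutes. Then I'll load 2 µg per lane, transfer to nitrocellulose, probe with 1C4 at 1:1,000 and use colorimetric alkaline phosphatase detection. The natural isoforms should fall near 16–18 kDa.

The thesis figure will show reduced samples, and its legend will say so.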